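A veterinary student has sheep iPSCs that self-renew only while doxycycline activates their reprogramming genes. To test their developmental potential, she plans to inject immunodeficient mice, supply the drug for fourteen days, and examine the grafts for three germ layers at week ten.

**Why might she find nothing?** Engrafted cells may still need their transgenes, so eight weeks without induction could shrink away the evidence.

**What should she do instead?** She should continue doxycycline until tumors near 10 mm, within humane limits, then withdraw it and harvest seven days later. Donor cells may already stain for all three layers.

**Will that timing suit sheep?** It comes from limited pig work, so she should check by measuring daily after withdrawal, harvesting early if the diameter halves or reaches 5 mm.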